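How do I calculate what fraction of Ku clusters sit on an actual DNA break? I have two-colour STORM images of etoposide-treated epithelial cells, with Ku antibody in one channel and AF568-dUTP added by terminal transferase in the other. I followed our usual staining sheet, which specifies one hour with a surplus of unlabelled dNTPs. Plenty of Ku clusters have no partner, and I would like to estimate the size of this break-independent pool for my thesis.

You need to relabel before estimating that pool, because Ku on an undetected break looks exactly like Ku without a break. Transferase apparently prefers natural nucleotides strongly over bulky dye-dUTP, so your mix can extend an end without making it fluorescent. That is tolerable for spotting apoptosis, but it inflates your unpartnered fraction.

Take fresh pre-extracted, fixed coverslips and reverse the excess: use **50 µM dye-dUTP with 10 µM total dNTPs, for 12 hours at 37 °C**. Each needs around 100 µL of reaction buffer, including 4 µL of kit enzyme, in a dark, wet chamber. Wash in PBS three times, block for 30 minutes, then stain Ku.

Nobody knows the size of the undercount, so try several times and dNTP levels on matched samples. Look for a plateau in background-subtracted counts with a low no-enzyme control.

Then divide partnered Ku clusters by all Ku clusters. Also divide observed overlaps by the average from about 20 shuffles within each nucleus, where 1 means chance. Describe the remainder as having no detected end.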